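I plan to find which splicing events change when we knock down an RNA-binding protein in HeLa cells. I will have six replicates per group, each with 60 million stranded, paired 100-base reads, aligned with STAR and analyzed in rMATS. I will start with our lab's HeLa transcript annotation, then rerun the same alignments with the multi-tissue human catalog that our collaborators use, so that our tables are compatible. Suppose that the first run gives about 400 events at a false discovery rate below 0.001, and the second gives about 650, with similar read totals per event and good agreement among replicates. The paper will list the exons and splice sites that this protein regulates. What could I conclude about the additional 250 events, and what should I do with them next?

My first thought is that the larger catalog has revealed regulation that the HeLa annotation missed. That is plausible, but the reads have not changed, only the event definitions into which they are sorted.

Could the extras be noise? Six concordant replicates and a stringent threshold make that unlikely, and similar read totals argue against poor coverage. Could they be bookkeeping? Some could, since rMATS can report one exon several times with different flanks, and changing the tested set shifts the adjusted probabilities. Also, 650 minus 400 is a net gain of 250, which could hide losses.

What troubles me more is assuming that each event's structure exists in HeLa. For a skipped exon, rMATS combines reads from both inclusion junctions without requiring that both be well supported. A catalog exon from another tissue could share one splice site with a different, truly regulated HeLa exon, such as an alternative terminal exon. It would borrow those reads and look abundant, reproducible and significant, although its other boundary is never used. Supposedly mutually exclusive exons can borrow reads from simple skipping in a similar way.

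Neither replication nor read totals would expose this, and it matters because the paper will name exons and splice sites. I cannot tell how often it has happened here, but the existing alignments can.

I would treat the additional events as candidates, each probably reflecting a real change nearby, but not yet as additional regulated exons. I expect a mixture of discoveries, duplicates and mislabeled structures, and I am confident in that reading but not in the proportions.

Before listing anything, I would match both runs by coordinates and collapse duplicates. I would then count every defining junction separately, including for the original 400, requiring perhaps ten uniquely mapped reads across several replicates of at least one condition. Events that pass belong in the paper's list, while the rest stay flagged in the shared table.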